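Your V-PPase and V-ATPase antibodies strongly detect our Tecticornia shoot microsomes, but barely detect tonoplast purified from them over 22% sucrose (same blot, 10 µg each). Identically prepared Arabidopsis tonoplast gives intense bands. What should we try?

Your Tecticornia tonoplast is most likely passing through the 22% sucrose, so look for it in the cushion and pellet. The strong microsome signal shows that the antibodies recognise your species, and the Arabidopsis lane shows that the blot works. Tonoplast is the lightest membrane in Arabidopsis, but in shoots of your plant's relative Salicornia bigelovii it bands at roughly 26 to 31% sucrose, so most would sink through your cushion. Tecticornia may differ, so locate its tonoplast before settling on new steps.

The quickest test is to blot the starting microsomes, upper layer, interface, cushion and pellet, loading the same proportion of each so that you can follow recovery. Concentrate the dilute fractions first, and stain with Ponceau before probing.

- If both markers are in the cushion or pellet, you need denser sucrose. Run a continuous 20 to 45% (w/w) gradient at 100,000 g for about 14 hours at 4°C. Blot 12 to 15 fractions and measure their sucrose by refractometer. Then choose steps just lighter and just denser than the marker peak, and collect between them. Steps of 22, 26, 30 and 34% are a simpler alternative, provided you blot every interface.
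- If the purified lane stains faintly for a nominal 10 µg, the protein assay is probably reading high because of phenolics or buffer components. Dilute the interface at least fourfold, pellet at 100,000 g for an hour, and assay again. You can check the staining on your existing blot, although protein blocking may obscure it.
- If that lane stains well but is dominated by Rubisco at about 55 kDa, soluble protein is making up the load. Wash the microsomes before layering and collect a narrower band.
- If signal is lost from all fractions or smaller bands appear, suspect degradation during purification. Keep fresh protease inhibitors and 2 mM DTT in every solution, and work at 4°C.

Disperse the microsomes thoroughly with a glass homogeniser before layering, since clumps sink through the cushion. Denser sucrose also collects more contaminants, so check your new fraction for plasma membrane H+-ATPase, BiP, a mitochondrial marker and chlorophyll. If these overlap badly with the tonoplast, isolate intact vacuoles from protoplasts, which gives less material but cleaner membranes.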